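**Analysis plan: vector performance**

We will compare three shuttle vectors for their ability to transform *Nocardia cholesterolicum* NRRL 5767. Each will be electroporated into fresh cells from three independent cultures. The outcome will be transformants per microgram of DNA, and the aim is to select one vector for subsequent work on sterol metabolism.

All counts will come from cells washed at room temperature, three times in deionized water and once in 10% glycerol, then resuspended, iced and pulsed immediately. Customary ice-cold preparations give very few transformants in this strain and could leave too few to rank the vectors. Room-temperature preparations give many more, though temperature's own contribution has not been isolated. We expect tens of colonies from several micrograms of DNA. Suspension appearance will not determine which batches are included. We will check no-DNA controls, verify several colonies per vector by PCR and select on confirmed yield.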